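Can a working ion pump look dead? Some light-driven pumps, tested in frog egg cells, lose their current when a fluorescent protein is joined directly to the C-terminus. The tag possibly obstructs pumping or delivery to the surface. Having the protein present does not establish that its labelled form works.

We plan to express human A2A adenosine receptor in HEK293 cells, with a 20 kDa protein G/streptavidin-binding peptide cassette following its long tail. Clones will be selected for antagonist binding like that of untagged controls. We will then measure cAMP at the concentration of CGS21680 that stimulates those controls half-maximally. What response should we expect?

Both designs put bulk beside a protein's working parts, where it can interrupt normal contacts. The cassette corresponds to the fluorescent protein, and cAMP to the current. Expect a response far below half-maximal, which could be mistaken for a faulty agonist.

The size of the defect is a particular fact about A2A: this fusion needs about 20 times more agonist, probably because Gs couples poorly. Antagonist affinity stays normal, and the tail's length gives no protection. Transfer the cassette to the N-terminus, which supports wild-type responses despite being short and having no signal peptide. Then run complete concentration-response curves on about three clones, accepting those whose EC50 and maximum match untagged cells with similar receptor numbers.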